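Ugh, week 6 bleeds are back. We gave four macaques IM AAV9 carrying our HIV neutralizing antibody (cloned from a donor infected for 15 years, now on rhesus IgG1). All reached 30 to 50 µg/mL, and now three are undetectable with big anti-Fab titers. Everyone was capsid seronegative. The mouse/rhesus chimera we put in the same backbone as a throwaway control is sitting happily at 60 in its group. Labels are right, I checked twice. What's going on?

Your three animals have almost certainly made anti-idiotype responses that are clearing the antibody. After 15 years of infection, an HIV neutralizing antibody is usually heavily mutated, often with unusual CDR loops, and a rhesus Fc hides none of that. The further such antibodies are from germline, the more they tend to provoke anti-drug responses. Your chimera probably has nearly germline variable regions, which may be why it's tolerated. Mouse variable regions on rhesus constant regions can persist for many months from AAV without immunosuppression, so your control result is quite believable. Its survival also argues against the capsid, backbone or route being the main problem.

I'd check these in order:

1. Map the response. Compete week 6 sera with your Fab, a germline-reverted version and an unrelated human Fab. Competition by yours alone points to the mutated residues or CDR3, while competition by all three suggests shared human sequence. Check whether the light chain constant region is still human, too.
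2. Rule out masking. Anti-idiotypes can block an Env capture ELISA, so spike antibody into those sera and measure recovery. Peptide mass spectrometry will show whether any drug remains.
3. Compare the two proteins by SEC and a polyreactivity assay, since aggregation or stickiness could add to the immunogenicity. If yours behaves badly, change the antibody or engineer that out first.

For the next cohort, I'd use the least mutated antibody that covers your challenge virus. If it must be this one, revert dispensable framework mutations and retest neutralization, because some will matter. If the backbone lacks them, add three miR-142 target sites to the 3′ UTR to reduce expression in antigen-presenting cells, though that alone may not save it. I'd also consider IV AAV8 with a liver-specific promoter, which favors tolerance, or about three months of rapamycin starting before the vector if your endpoints allow it. Neither is guaranteed, so pilot two or three animals and follow them well past drug withdrawal. Repeated protein infusions are the fallback for a short study.

Don't redose these three, as they now have immunity to both capsid and antibody. Keep bleeding the fourth and the controls every week or two, because responses can come late.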